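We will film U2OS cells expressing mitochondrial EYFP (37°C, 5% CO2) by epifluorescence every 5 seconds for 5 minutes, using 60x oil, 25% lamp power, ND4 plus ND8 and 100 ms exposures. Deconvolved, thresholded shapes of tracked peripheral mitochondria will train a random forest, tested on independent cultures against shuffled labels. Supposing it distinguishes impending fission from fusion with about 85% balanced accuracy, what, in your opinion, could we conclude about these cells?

The straightforward reading is that a mitochondrion's shape carries information about whether it is about to divide or join another. Balanced accuracy has a chance level of 50% however unequal the classes are, so 85% would be a substantial effect. Testing on independent cultures prevents the forest from succeeding by memorising particular cells or neighbouring frames, and the shuffled labels show what chance performance looks like in your data.

What could undo this as a statement about normal cells is the illumination. Light stress causes mitochondria to fragment and swell, so a classifier could end up learning the appearance of damage. That would require enough light to alter the network within the five-minute recording. Taking ND4 and ND8 as fourfold and eightfold attenuation, you are using one thirty-second of 25%, or roughly 0.8% of full lamp output. About 60 exposures of 100 ms add up to only six seconds of that dim light, provided the shutter closes between frames. These are gentle conditions for EYFP in cells kept warm and buffered, and photodamage is an unlikely source of such strong discrimination.

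The flat cell periphery is also the best place to score these events by widefield imaging, because mitochondria there overlap least, and five-second sampling is adequate to follow most of them. The events are still defined by visible separation and joining, as is usual for this method.

The straightforward reading holds. In these U2OS cells, peripheral mitochondria approaching fission differ in shape from those approaching fusion, consistently enough to classify about 85% of each kind on average in new cultures. Feature importance would indicate which properties, such as length or branching, carry that information. This would be a predictive relationship between shape and the type of the next event, and establishing that shape causes the event would require manipulating it.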